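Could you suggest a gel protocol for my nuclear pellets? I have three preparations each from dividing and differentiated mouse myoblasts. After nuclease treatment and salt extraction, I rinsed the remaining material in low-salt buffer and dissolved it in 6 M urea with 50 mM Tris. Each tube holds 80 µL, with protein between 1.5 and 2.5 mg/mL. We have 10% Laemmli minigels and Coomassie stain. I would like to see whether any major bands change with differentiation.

You can run these by ordinary SDS-PAGE. The thing to check with dissolved nuclear pellets is which denaturant was used. Guanidinium chloride precipitates dodecyl sulfate and upsets stacking, so loading it directly calls for matching samples at about 3 M, then pausing the run to flush the wells and renew the buffer. Your pellets are in urea, which is uncharged and compatible with SDS, and you rinsed away the extraction salt. You need neither that pause nor a cleanup.

1. Dilute a portion of each extract to 1.25 mg/mL with your urea buffer, so that equal volumes carry equal protein.
2. Combine 16 µL with 4 µL of reducing 5× Laemmli buffer. This gives 20 µg per lane.
3. Leave the tubes at room temperature for about 30 minutes. Avoid boiling, because heat speeds the breakdown of urea to cyanate, which carbamylates proteins. This matters most if you later send bands for mass spectrometry.
4. Spin briefly and load the supernatants beside a ladder, alternating dividing and differentiated preparations.
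5. Run in Tris-glycine-SDS buffer at 80 V through the stacking gel, then at about 120 V until the dye approaches the bottom. Keep the same buffer throughout.
6. Stain with Coomassie, destain, and take an image in which the strongest bands are not saturated.

Before comparing individual bands, confirm that total staining is similar across the six lanes. If a lane streaks, look for undissolved material, leftover DNA or overloading. A band that changes in the same direction in all three pairs of preparations is worth following up.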